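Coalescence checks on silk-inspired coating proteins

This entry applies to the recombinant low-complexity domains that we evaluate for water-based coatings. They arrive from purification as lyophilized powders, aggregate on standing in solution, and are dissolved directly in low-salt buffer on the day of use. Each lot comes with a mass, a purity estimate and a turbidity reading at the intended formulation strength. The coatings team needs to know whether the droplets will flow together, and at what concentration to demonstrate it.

Do not default to formulation strength. Raising the total concentration C increases the equilibrium droplet fraction, (C − Csat)/(Cdense − Csat), where Csat is the saturation concentration and Cdense is the concentration inside droplets. With sticky proteins, however, it can also give smaller droplets, no coalescence and a clearer liquid.

1. **Work upward from the first appearance of droplets, doubling each time.** This matters most, because coalescence may be confined to a short range well below formulation strength.
2. **Adjust all samples to one final pH.** Acid carried over from purification scales with the powder and would otherwise confound the series.
3. **Image after a fixed interval, and select on diameter and the percentage of touching pairs that merge.** Droplets change with age. Turbidity mixes size with number, so a high value does not establish fusion and a low value does not establish closeness to Csat.
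4. **Dilute clear or arrested concentrated samples before adding any powder.** Use one volume of matching buffer and observe for several minutes. Growing droplets and rising turbidity point to excess protein. Continue downward if they still fail to merge.
5. **Try RNA where the application permits.** Begin with 20 ng/μL yeast RNA at 100 μM protein. Inspect under the microscope, because any gain in fusion may leave turbidity almost unchanged.
6. **Run a thioflavin T time course before rejecting a lot as aggregated.** Read it alongside the dilution response, since arrest can come well before fibrils. Make all recordings in the lag phase.
7. **Rescreen after changing the construct, preparation, salt or pH.** Each can move the usable range.

The basis for this procedure, including the RNA dose, is a small amount of qualitative work on one tagged TDP-43 domain, and the cause of arrest remains uncertain. Some of our proteins may equilibrate freely and form steadily larger droplets at higher concentrations. Steps 1 to 4 distinguish the two cases.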